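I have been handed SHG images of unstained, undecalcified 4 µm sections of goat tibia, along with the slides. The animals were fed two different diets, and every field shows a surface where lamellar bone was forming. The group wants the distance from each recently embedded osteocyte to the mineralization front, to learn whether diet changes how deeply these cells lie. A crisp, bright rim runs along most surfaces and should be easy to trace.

Every distance depends on where I put the front. That rim is probably deep, unmineralized osteoid, which can outshine mature bone despite having far fewer fibrils, possibly because mineral attenuates SHG. Tracing its outer edge would add roughly 8 µm, varying from place to place. I will get backscattered electron maps of these very sections, since consecutive ones differ too much, and register them using osteocyte lacunae. Then I will measure from the mineral boundary. Evidence for this brightness pattern is limited, so I will check the overlays in both groups.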